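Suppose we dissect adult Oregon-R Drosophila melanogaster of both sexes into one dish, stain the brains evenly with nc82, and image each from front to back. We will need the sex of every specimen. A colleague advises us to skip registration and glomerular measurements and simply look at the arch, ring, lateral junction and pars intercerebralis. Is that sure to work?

Start from what makes the image. Sexual differentiation enlarges certain brain regions in males, by about 40% taken together. The nc82 antibody marks neuropil, so that extra volume appears as fuller stained tissue in the slices. The difference is visible before any registration.

Next consider where the enlargement falls. It does not follow traditional compartments, and its statistical signal is stronger in the arch, ring and junction than in the glomerulus DA1. Examining only glomeruli or standard compartments therefore discards the best evidence, although the resulting cost in accuracy has not been measured.

So yes, for laboratory flies with normal sex determination, an informed observer is essentially always right.

To become that observer, compare known males and females at equal depths. Find the ring encircling the mushroom body peduncle, the arch spanning the protocerebrum above the central complex, and their lateral junction. Then examine the pars intercerebralis at the dorsal midline. Score coded stacks from about 20 externally sexed flies of each sex, and once virtually all your calls are correct, sex the pooled brains this way.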